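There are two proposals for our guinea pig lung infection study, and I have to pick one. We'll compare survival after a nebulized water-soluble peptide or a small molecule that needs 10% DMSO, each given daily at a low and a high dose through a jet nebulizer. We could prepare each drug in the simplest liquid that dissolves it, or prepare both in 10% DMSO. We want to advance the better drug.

The second sounds tidier, since only the drug changes. Yet equal exposure to a solvent needn't mean equal consequences. It might hinder one treatment at one dose, and animals receiving solvent alone would give me no warning.

The peptide is the one taking that risk unnecessarily. Soluble silver complexes in infected mice seem to lose most or all of their high-dose protection in 10% DMSO. With the cause unknown, I can't say that a peptide in guinea pigs will follow, but if it did we might advance the wrong drug.

I'll take the first option, since matching the DMSO offers no assurance of cancelling it. The peptide goes in sterile water, and each vehicle gets its own concurrent infected sham. To test my suspicion, I'll add bridging arms of peptide in 10% DMSO at both doses and estimate, with confidence intervals, how its benefit over sham changes. If it does change, I'll present the contest as one between formulations.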